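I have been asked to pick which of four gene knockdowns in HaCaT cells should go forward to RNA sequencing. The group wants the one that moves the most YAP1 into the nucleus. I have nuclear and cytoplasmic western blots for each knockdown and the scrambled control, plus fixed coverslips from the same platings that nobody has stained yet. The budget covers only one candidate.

Ordinary fractionation can track these shifts, so I'll rank the blots and stain the coverslips for YAP1. If they agree, I can choose. Visibly nuclear YAP1 that blots as mostly soluble may have leaked during extraction, hiding my best candidate. Labs differ on this for unknown reasons, hence the check. Given that mismatch, I'll treat intact cells with the cleavable crosslinker DSP (1 mM in PBS, 30 minutes), quench with Tris and lyse in 6 M guanidine. Actin should wash away while YAP1 stays with the chromatin pellet, which I'll reduce with DTT and blot.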